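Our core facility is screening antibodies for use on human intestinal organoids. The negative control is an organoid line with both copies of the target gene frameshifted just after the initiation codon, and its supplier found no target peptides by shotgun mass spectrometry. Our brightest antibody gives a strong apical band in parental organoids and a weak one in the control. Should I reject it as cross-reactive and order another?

Your control's edit sits right beside the initiation codon, so the antibody may be correct. Such alleles can retain up to roughly 10% of normal protein, even with many out-of-frame ATGs before the next usable start, and shotgun runs can miss it. Evidence for that figure is limited to one protein, so test your line. Obtain an independent whole-gene deletion, verify that it has no transcript, and stain it alongside both existing lines. If the weak band disappears in the deletion, it indicates leftover target. If it persists equally across replicates, it is background.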